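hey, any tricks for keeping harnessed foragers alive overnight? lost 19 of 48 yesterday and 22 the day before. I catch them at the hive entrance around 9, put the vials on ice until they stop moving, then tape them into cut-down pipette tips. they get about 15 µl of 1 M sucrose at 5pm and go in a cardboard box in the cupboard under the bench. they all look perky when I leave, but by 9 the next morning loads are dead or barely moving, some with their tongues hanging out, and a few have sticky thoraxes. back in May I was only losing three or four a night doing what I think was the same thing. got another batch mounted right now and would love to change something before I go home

My best bet is starvation, as 15 µl of 1 M is thin rations for 16 hours. Before you go, feed them 1 to 1.5 M until they stop extending when you touch the antennae, often 30 µl or more each. Top up late tonight or first thing if you can. If you're training tomorrow, give just a few µl early and wait three hours or so to get their appetite back.

Drying out is next, especially in cardboard. Move them to a plastic box with wet paper towel and the lid slightly ajar, dark and around 20 to 25 °C. Check the cupboard temperature too, since if it's warmer than in May they'll burn through food faster.

The sticky thoraxes are probably spilled or regurgitated syrup, so those bees may have missed their meal. Feed small drops to the tongue, wipe spills with a damp brush and loosen any tape squeezing the abdomen. With the next batch, chill a few at a time, pull them off the ice as soon as they're still and give about 5 µl half an hour after mounting.

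Tomorrow, offer sucrose to any sluggish ones. If they perk up within about 20 minutes, it was hunger. If losses stay high, catch in the afternoon to shorten their time in harness, and try another colony.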